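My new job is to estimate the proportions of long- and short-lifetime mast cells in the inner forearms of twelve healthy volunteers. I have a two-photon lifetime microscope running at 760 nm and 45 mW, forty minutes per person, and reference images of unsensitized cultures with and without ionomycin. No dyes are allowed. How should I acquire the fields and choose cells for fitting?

Choosing comes before measuring, so my idea of a convincing cell will decide what gets measured. If one class of real cases lacks the expected property, the rejections pile up there, and the survivors misrepresent the population.

I remember this from cells engineered to express the clock repressor CRY1. Working clones can hold less total CRY1 than their parents, possibly through feedback, so screening for extra protein throws them away.

My tempting criterion is brightness. The cultures suggest that long-lifetime cells would pass easily, since resting cells outshine activated ones about 1.4-fold. But in living dermis the order reverses, and short-lifetime cells are about 2.5 to 2.7 times brighter. I couldn't have deduced that, and nobody knows why it happens. Picking conspicuous spots would understate the long-lifetime share.

So the dim, long-lifetime group must determine both exposure and detection threshold. I'll search near capillary loops, 80–120 µm down, for granular cells about 10 µm wide, including faint ones in gaps in the collagen image. A pilot will compare cells above 1,000 ps and below 800 ps at matched depths. Keeping power fixed and safe, I'll multiply pilot time by required photons over the dim group's binned pilot count, expecting nearly triple what bright cells need. Then I'll rescan some fields for longer with a lower threshold. If the long-lifetime fraction rises, I'll adopt the more sensitive settings.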